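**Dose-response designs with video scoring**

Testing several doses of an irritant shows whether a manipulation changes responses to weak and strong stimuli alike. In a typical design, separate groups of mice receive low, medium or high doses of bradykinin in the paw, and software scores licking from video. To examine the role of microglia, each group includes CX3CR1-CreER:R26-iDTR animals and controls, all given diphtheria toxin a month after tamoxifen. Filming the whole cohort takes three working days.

Stagger the toxin courses so that every mouse receives bradykinin and is filmed three days after its own last injection. Waiting after tamoxifen leaves dorsal root ganglion macrophages vulnerable, so earlier sessions would probably mix their contribution to pain with that of microglia. Their numbers return by the third day, when most spinal microglia are still missing.

This narrow window is not widely replicated. Confirm it by staining cord, ganglia and paw skin from the filmed mice, expecting depletion only in the cord. Behaviour cannot replace this check, even if a companion formalin test loses only its second phase.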